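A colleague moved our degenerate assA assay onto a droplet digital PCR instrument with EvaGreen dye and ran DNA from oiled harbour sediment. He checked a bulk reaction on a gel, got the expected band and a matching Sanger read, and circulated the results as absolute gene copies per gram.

Droplets remove the standard curve, but EvaGreen still lights up for any double-stranded product. Unrelated amplicons can therefore inflate his count, while being too similar in length for the gel and individually too rare for Sanger sequencing. He should assay unoiled sediment from the harbour and deep-sequence high, low and unoiled products. Multiplying each count by its share of confirmed assA reads will roughly test whether the oiled samples still stand out. Until then, he should label the results as apparent copies that may be too high.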